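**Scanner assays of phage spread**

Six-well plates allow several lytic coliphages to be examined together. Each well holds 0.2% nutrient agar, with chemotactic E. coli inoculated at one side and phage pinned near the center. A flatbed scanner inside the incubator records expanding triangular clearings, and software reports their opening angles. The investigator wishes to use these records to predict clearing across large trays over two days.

A well captures only the beginning of the encounter. Attractant survives wherever hosts die, redirecting adjacent cells into the clearing. A widening triangle can thus close into a cusp that carries a narrow, persistent infection. Closure may require ten or more centimeters, so the essential step is a longer run.

**Measurement.** Transfer hosts repeatedly from the leading edge until migration speed is constant. Start them near one corner of a 24-cm tray, with phage about 2 cm ahead, and cover with mineral oil to prevent drying. Try several doses, because requirements differ between phages by orders of magnitude. Scan for about 48 hours. Subtract each scan from the next to distinguish the advancing edge from lysis behind it. Accept a steady state only when the gap at that edge stops changing and infection travels equally fast.

**Calculation.** Build reaction-diffusion-advection equations as follows. Without the first two provisions, the triangle may wrongly stay open.

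1. Represent latency by L ≈ 1/CV² consecutive stages, CV being its coefficient of variation.
2. Give nutrient R and attractant a their own equations.
3. Restrain lysis in depleted regions with rate ηf and burst size 1+βf. Here f = R/(R+K), K is the half-saturation constant for growth, and η and β are phage constants.
4. Allow infected cells to feed and swim, but not divide.
5. Write drift as χ∇ln[(1+a/a₋)/(1+a/a₊)], where χ is chemotactic responsiveness and a₋ and a₊ bound the sensing range.
6. Taper phage reactions to zero below one virion per grid cell to prevent spurious infection.

Calibrate χ and cell diffusion against front speed. Compare successive outlines, then predict another inoculation layout with parameters fixed.

**Limits.** Stiff agar and wide-angle collisions between infected fronts can end transport. Weak chemotaxis in infected cells may too, although that rests on simulation. Temperate phage, evolving resistance, uneven media and runs beyond a few days need their own tests.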